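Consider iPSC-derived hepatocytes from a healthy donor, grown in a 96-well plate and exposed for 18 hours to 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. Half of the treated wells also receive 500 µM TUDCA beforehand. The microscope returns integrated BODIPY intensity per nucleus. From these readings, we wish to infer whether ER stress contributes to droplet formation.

Fatty acids alone produce signal F. Thapsigargin raises it to S. If TUDCA removes a fraction q of that increment, the reading becomes R = S − q(S − F). Hence q = (S − R)/(S − F), which requires fatty-acid-only wells.

The visible proportional drop is q(S − F)/S, so a large F dilutes rescue. Moreover, q itself can approach zero at 200 µM palmitate, for unsettled reasons. Therefore measure F, S and R at 0, 50, 100 and 200 µM, keeping oleate fixed, and judge rescue at the lowest load where S clearly exceeds F.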